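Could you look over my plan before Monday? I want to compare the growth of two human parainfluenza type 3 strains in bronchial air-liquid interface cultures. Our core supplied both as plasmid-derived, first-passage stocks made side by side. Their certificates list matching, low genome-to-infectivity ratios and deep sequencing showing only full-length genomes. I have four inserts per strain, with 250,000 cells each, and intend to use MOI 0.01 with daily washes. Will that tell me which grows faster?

A single MOI of 0.01 is standard, and its weakness is that a stock richer in defective interfering particles can look unfit. That matters when, for example, a passaged isolate faces a rescued virus, and it calls for a dose series starting at 0.001. Your stocks share one history, however, and their certificates show no sign of such particles. Go ahead as planned. Add 2,500 infectious units per insert, use one culture batch, and compare log titers before the plateau, allowing for repeated washes of each insert.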